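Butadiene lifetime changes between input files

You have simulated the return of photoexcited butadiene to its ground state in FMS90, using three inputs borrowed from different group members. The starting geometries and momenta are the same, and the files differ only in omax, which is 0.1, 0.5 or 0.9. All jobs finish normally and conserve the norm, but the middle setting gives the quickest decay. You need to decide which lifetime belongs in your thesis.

The likely cause is lost spawns at both extremes. A child's overlap with its parent must exceed omax when it is spawned, which is difficult at 0.9. After back-propagation, its overlap with existing functions must fall below omax, which is difficult at 0.1. Both losses delay transfer without spoiling the norm.

Quote the 0.5 lifetime after confirming it at 0.4 and 0.6. If those disagree, find which test is refusing spawns. Do not average your three original lifetimes, quote their spread as uncertainty, or call the highest setting converged.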